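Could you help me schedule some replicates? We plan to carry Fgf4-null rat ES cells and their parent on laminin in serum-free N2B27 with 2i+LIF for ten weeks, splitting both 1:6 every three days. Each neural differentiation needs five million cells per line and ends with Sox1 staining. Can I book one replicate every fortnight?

Before you book, notice that your calendar assumes a mutant will keep its parent's pace for months in a defined medium. Blocking a pathway with a drug makes a gene upstream look redundant, but that argument doesn't establish that the gene contributes nothing to sustained growth.

Here the gene is Fgf4 and the drug is the MEK inhibitor. If the mutant lags, fixed splits will progressively thin it out, and your later replicates will be short of cells or start from sparser cultures than their controls.

In rat cells this is only a suspicion. It comes from Fgf4-null mouse ES cells, which can proliferate far more slowly during prolonged serum-free 2i+LIF culture, although MEK is already inhibited. Nobody knows why, and the evidence is limited. The mouse remedy is maintenance in 2i+LIF with 10% fetal bovine serum, removed at least one day before experiments.

Rat cells may respond differently to serum, so bank early and run sister cultures with and without it, checking pluripotency markers as you go. Plot cumulative doublings beside the parent for all ten weeks. If serum sustains growth without causing differentiation, maintain the mutant in it, ideally with a matching parental control. Book each replicate from recent counts, leaving at least a day without serum before induction.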